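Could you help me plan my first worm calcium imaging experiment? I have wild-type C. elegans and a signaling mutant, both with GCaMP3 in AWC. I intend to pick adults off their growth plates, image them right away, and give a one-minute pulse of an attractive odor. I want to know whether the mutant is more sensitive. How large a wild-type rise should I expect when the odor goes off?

With that handling, expect roughly none. Recent feeding can shut off the detectable removal response in wild-type adults, so even a reduced version of the usual trace would be too optimistic. Not every lab finds this, so confirm it with your own strain.

Build the experiment around time off food. Put separate groups of wild-type worms on food-free plates, test them at 0, 15, 30, 60 and 120 minutes, and keep the earliest interval that works dependably. Count right up to stimulation, and use the same interval for both strains.

Then image each genotype fed and starved, with ten or more animals in each of the four groups. This matters because some mutants, such as those lacking CMK-1, respond whether or not they have eaten. If yours beats wild type only when fed, it may have lost control by feeding state without being any more sensitive.

Express the signals as (F − F₀)/F₀ using a fixed baseline window. Add buffer-only switches for every group, since noise and the spontaneous activity of long-starved worms can both resemble responses.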